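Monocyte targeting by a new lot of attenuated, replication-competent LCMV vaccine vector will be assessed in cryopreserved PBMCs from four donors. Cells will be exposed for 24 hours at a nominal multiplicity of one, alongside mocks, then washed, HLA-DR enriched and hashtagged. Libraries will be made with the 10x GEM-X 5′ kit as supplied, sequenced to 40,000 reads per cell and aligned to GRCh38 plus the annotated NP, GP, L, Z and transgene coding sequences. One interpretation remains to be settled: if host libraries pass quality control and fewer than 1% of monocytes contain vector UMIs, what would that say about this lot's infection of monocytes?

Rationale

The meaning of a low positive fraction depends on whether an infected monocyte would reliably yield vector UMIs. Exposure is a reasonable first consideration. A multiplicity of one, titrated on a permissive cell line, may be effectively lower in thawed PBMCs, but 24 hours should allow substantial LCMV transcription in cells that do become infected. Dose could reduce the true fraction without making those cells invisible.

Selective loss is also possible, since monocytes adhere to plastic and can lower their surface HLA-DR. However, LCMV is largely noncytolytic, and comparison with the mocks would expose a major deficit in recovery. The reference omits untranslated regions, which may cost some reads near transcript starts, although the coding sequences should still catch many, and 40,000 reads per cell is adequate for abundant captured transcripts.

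What remains is the fraction that a sound lot would give with this kit. First principles cannot supply it, because LCMV RNAs lack poly(A) tails and the yield from oligo(dT) priming elsewhere in a transcript is unpredictable. Only by experiment has it been found that capture is in fact ample. With standard 5′ chemistry and the viral coding sequences in the reference, around a third of monocytes tend to score positive after 24 hours at a multiplicity of one. The evidence covers few donors, and why the priming works is unsettled.

Fewer than 1% would be some thirtyfold below that level, far more than ordinary donor variation is likely to explain. Given good host libraries and normal monocyte recovery, it will be taken as a strong warning that this lot infects monocytes poorly. No custom primers are needed. An infectivity titration of a retained vial would then show whether the lot has lost potency generally or the shortfall is particular to monocytes.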